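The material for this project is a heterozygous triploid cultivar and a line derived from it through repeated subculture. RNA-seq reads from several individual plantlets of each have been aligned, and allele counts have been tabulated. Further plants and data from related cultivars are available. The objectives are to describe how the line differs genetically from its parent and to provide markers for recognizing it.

The central decision is to search for large events in each derived sample separately. Plantlets of one line may carry different deletions or different proportions of mutant cells. Pooling can make a lost allele look present, and an agreement filter lets one intact plantlet veto a deletion carried by most of the line.

1. We will define the baseline as sites heterozygous in every parental replicate, initially requiring depth above 10 and more than five reads per allele.

2. We will plot each sample's allele losses along the chromosomes at adequately covered sites. Evidence will come from agreement among neighboring genes. Both broad windows and consecutive runs will be inspected, since an event may cover only a handful of genes. Comparisons among parental samples will set the background, because differences among derived samples may be real.

3. Within each run, we will restore sites removed by SNP-cluster filters. Losing one copy should leave fewer heterozygous sites and move their fractions from 1/3 or 2/3 to 1/2.

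4. We will accept partial loss. With a proportion f of cells affected, an allele unique to the deleted copy has an expected fraction of roughly (1−f)/(3−f). Regions will be labeled shared or sample-specific, and both kinds will proceed.

5. We will sequence two sites per region in genomic DNA to exclude allele-specific expression. Dozens of plantlets will be tested for prevalence and several organs per plant for chimerism, with parental controls. DNA depth or digital PCR will check copy number.

6. We will list point markers separately, requiring agreement among all replicates, preferably three or more from different batches, and absence from the parent and related cultivars. Independent plants will be used for validation.

The replicates may prove to agree, which the separate plots will show. Boundaries will be approximate, unexpressed or homozygous regions will be missed, and no link to a trait will be established.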